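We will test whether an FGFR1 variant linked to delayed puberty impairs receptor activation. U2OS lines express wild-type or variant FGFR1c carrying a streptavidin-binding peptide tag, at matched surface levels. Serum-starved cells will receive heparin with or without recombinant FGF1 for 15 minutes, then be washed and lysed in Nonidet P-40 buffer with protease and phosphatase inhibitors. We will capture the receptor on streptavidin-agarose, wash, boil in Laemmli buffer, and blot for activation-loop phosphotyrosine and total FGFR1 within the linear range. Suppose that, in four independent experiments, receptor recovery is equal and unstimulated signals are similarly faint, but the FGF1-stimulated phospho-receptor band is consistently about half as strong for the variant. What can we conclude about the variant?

The variant gives about half the stimulated activation-loop signal in four independent experiments, with equal receptor recovery and linear detection. Surface levels are matched, so poor delivery to the membrane is an unlikely explanation. Since total recovery also matches, a larger intracellular pool should not be diluting the signal.

The capture could mislead if other proteins contributed to the band. Streptavidin collects endogenous biotinylated carboxylases, including one near the receptor's size, but these should not react with a phospho-specific antibody in response to FGF1. Endogenous FGFRs could share the epitope and accompany the tagged receptor, but they are probably a small minority after washing, and a common background would tend to shrink the difference. The tag binds independently of phosphorylation, so capture should not favour either state.

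Timing deserves more thought. Ligand binding and autophosphorylation take seconds to a few minutes, while phosphatases remove phosphate on a similar scale. By 15 minutes, the band should mainly reflect the balance between them. Receptor degradation generally takes tens of minutes to hours, and losing half the protein would have shown in the total blot. Dephosphorylation after lysis is inhibited and should affect both lines alike.

Similarly faint unstimulated bands argue against a constitutively active receptor, although they are too weak to compare basal activity precisely. Heparin is present in both arms, so the increase belongs to FGF1. A reproducible twofold gap also exceeds the 10 to 20 percent scatter I would expect from careful blotting.

I conclude that the variant impairs FGF1-induced receptor activation, roughly halving activation-loop phosphorylation at this dose and time, consistent with partial loss of function. I am confident in that reading and would report it with the four normalised ratios and their confidence interval. It does not distinguish weaker ligand binding, dimerisation or catalysis from faster dephosphorylation, and it supports a contribution to delayed puberty without establishing that the variant causes it.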